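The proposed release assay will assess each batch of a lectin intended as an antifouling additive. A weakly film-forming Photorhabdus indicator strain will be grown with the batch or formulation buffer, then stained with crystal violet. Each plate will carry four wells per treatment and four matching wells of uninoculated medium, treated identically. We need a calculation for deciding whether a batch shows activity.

Raw absorbances must be reviewed before blanking. With PLL lectins and strain TT01, uninoculated protein wells stain above treated cultures. My own suspicion is that dye binds non-specifically to the plate. Subtracting such wells gives biofilm below zero and could pass an inactive batch.

If either uninoculated group clearly exceeds its culture, the analyst will neither subtract nor truncate at zero. Our working measure will be raw buffer-culture absorbance minus raw batch-culture absorbance, with uninoculated values recorded separately. Any batch without a detectable reduction in culture staining will be held.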